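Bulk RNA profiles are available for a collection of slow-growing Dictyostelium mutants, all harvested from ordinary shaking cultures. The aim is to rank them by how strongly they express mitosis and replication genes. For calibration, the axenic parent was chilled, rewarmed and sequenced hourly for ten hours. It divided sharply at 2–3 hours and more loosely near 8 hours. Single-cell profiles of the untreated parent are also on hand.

Model a gene's bulk signal as x(t) = b + a(t)c(t + d) + r(t). Here b is baseline, a is synchrony, c is the division rhythm, d is the transcript's lead over visible division, and r is the disturbance left by chilling.

Choosing the sharpest division maximizes a but ignores the other terms. Because d is positive, M/S transcripts have already waned as cells separate, and growth transcripts are peaking by 3 hours. Subtracting 6–8 hours from 2–4 hours can therefore select growth genes and invert the mutant ranking.

Moving back to 1 hour allows for d, but lands where r is presumably large. Moving to the next cycle sacrifices some synchrony while letting r fade.

It follows that you should omit 0–2 hours and retain genes that peak at 5–7 hours and significantly exceed their 3-hour level. Average their standardized expression in each mutant.

The disturbance term is plausible but untested, so verify that the untreated parent's M/S markers concentrate in that window. A mutant stalled in late G2 could also rank highly without dividing.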